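A psychologist would naturally assume that averaging a whole block of trials best measures how much people slow down when a practised sequence is replaced. Yet people start adjusting within a few repetitions, so later trials probably water down the initial disruption. An average across unlike stages may describe none of them.

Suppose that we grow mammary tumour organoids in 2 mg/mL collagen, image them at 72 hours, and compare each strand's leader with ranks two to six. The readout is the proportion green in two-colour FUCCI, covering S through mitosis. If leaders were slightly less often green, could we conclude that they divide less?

This readout also spans successive stages. A long stage dominates such a figure, and a contrary trend in a shorter one merely trims it. Green corresponds to the block, and S and G2 to its different stretches. A small deficit could therefore conceal a large shortage of S cells at the tip alongside a surplus about to divide, so the conclusion would be unsafe. Unlike trials, these stages cannot be separated just by re-sorting the existing snapshots.

Cells in invading strands can synthesise DNA as followers and advance in G2, leaving leaders with the least EdU labelling but the most divisions. Findings vary between laboratories, so check your organoids.

1. Stain for S with EdU, mitosis with phospho-histone H3, and cycling cells with Ki-67. Count cytoplasmic cyclin B1 without phospho-histone H3 as G2.
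2. Plot G2/S and M/Ki-67 by rank. A rise towards the tip suggests drift.
3. Compare division using raw mitotic fractions.
4. Confirm with live counts of divisions per cell-hour, since slow mitosis also raises that fraction.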